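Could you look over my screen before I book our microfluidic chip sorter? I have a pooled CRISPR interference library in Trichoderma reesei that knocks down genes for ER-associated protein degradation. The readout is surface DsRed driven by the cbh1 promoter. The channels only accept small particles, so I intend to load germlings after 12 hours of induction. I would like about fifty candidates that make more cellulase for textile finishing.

I would move the harvest to day three. Degradation probably restricts yield only once the secretory pathway is busy, so useful knockdowns could resemble controls at 12 hours on any instrument. You can meet the size limit with protoplasts, which keep sortable DsRed fluorescence despite losing their walls.

Pregrow the pool and a marker-matched, nontargeting control for 24 hours at 28 °C in 2% glucose minimal medium. Move one-tenth volume into 2% microcrystalline cellulose medium for 72 hours at 160 rpm. Digest at 30 °C using 10 mg/mL lysing enzymes plus 1 mg/mL cellulase, buffered with 1 M sorbitol present, and filter carefully to protect the chip.

At low pressure, collect about 150 cells from the tail beyond the control, since only around one in three will recover. Regenerate them separately for four days in glucose medium with 1 M sorbitol.

The best timing is not established, so try later if no tail appears. Finally, verify secreted endoglucanase per unit of mycelial protein alongside the control and unsorted clones.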